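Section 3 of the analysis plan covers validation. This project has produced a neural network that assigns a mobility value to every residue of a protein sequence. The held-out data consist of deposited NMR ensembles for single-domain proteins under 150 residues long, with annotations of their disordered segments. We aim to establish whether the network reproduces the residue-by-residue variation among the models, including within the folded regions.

In NMR ensembles, loops generally vary more than helices and strands, even within folded regions. A network that only detected loops would therefore correlate with RMSD after disorder was controlled for. Our primary endpoint will accordingly be its advantage over a secondary structure baseline.

The baseline will convert PSIPRED predictions to helix = 1, strand = 2 and coil = 3. The reference will be each residue's RMSD, averaged over all separately superposed ten-residue windows covering it. Within each protein, we will compute Spearman correlations using average ranks for ties, then d = ρ(network) − ρ(baseline). Success requires a positive median d with a significant Wilcoxon signed-rank test. A higher median correlation alone will not count.

For context, we will score a disorder predictor, DynaMine (as 1−S²) and CABSflex started from one experimental model. CABSflex supplies a practical upper reference, expected near 0.7. Support for that value is limited, so our own run will check it. We will report medians and the fractions reaching 0.6 and 0.7. Conclusions will concern the ranking of ensemble variability, without claims about amplitudes or timescales.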